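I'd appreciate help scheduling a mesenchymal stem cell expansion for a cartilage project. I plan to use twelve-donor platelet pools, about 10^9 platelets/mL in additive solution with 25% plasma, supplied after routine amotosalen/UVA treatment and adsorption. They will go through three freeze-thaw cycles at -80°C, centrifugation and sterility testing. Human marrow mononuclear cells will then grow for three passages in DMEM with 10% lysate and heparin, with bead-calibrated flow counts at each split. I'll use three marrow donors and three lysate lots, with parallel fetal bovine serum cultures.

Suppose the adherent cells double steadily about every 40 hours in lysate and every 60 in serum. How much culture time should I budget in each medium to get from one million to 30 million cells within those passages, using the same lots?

Budget about 8 days of growth in lysate and about 12 days in serum. For booking purposes, I would allow roughly 10 and 14 to 15 days, to cover donor variation and splits that fall on awkward days.

A 30-fold expansion takes log2(30), or about 4.9, doublings. At 40 hours each, that is 196 hours, or 8.2 days. At 60 hours each, it is 294 hours, or 12.3 days. Spread across three passages, you need only about a threefold increase per passage, which is comfortable if you replate all the cells and add enough surface area. That means harvesting about every three days in lysate and every four in serum.

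One might wonder whether amotosalen/UVA treatment weakens the lysate or leaves something inhibitory behind. Adsorption removes most of the residual compound, and any remaining effect is already included in the 40-hour doubling time. Since you will use the same lots, it needs no extra allowance.

The clock starts when you have one million adherent cells, so schedule the initial outgrowth from marrow mononuclear cells separately. From that point, lysate should save you about four days.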